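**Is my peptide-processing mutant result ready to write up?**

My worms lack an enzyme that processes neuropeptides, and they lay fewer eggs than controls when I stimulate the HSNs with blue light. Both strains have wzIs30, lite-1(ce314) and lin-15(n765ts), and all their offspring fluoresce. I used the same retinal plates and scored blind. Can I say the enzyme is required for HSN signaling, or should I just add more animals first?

**Best answer**

Change the animals before adding more. If all offspring fluoresce, your stocks are presumably wzIs30 homozygotes, and a minority of those grow abnormal HSNs. Your control only accounts for that if both strains are equally sensitive. A mutant that suffers more damage could give your result with no direct signaling defect.

One copy is enough for stimulation and ordinarily leaves the neurons intact. Get versions of both strains without wzIs30, keeping lite-1 and lin-15. Put transgenic mutant males with nontransgenic mutant hermaphrodites, and pair the controls the same way. The glowing daughters are your heterozygotes. Collect them at late L4, allow 24 hours on all-trans retinal, and count eggs during 60 seconds of light. Use about 20 per group and include no-retinal plates. Don't propagate them for repeats, as homozygotes will reappear.

Then use the YFP to examine cell bodies, processes and vulval synapses in every genotype, rescues included. There is no measured damage rate to rely on. Fewer eggs with normal neurons supports your claim, whereas malformed neurons leave a developmental explanation open.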